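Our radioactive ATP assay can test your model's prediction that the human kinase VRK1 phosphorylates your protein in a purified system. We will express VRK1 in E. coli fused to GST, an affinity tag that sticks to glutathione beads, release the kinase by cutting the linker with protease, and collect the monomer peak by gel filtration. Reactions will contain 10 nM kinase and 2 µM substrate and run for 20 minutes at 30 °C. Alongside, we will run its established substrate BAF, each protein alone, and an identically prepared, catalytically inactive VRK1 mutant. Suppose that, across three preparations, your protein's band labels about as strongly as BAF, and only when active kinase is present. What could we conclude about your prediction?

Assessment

At 10 nM kinase and 2 µM substrate, there are 200 substrate molecules per enzyme. Labeling a tenth of them in 20 minutes takes one turnover per minute, a modest rate for a protein kinase. These conditions are far from the near-equal amounts of enzyme and substrate that can force labeling of a poor target.

VRK1 phosphorylates itself, so its band could be mistaken for the substrate if the two migrate together. However, even five phosphates per kinase would give only 50 nM of label, compared with up to 2 µM for a single substrate site. The kinase-only lane would also show that signal directly, which removes the ambiguity.

A contaminating bacterial kinase is another possible source. After affinity capture, protease release and gel filtration, a 1% impurity would be present at about 0.1 nM and would need to work a hundred times faster than VRK1 to give the same signal. It should also accompany the identically prepared inactive mutant, while any activity carried in with the substrate would appear in the substrate-only lane. Dependence on active VRK1 across three preparations makes contamination very unlikely.

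Equal band strength need not mean equal kinetics, since BAF might approach complete labeling before 20 minutes and the proteins may have different numbers of sites. That could shift their apparent efficiencies severalfold, but it could not create a strong band on a protein that is not phosphorylated. The prediction concerns only whether the reaction occurs with purified components, so this does not affect the answer.

The result would confirm the prediction with high confidence: human VRK1 directly phosphorylates the protein in a purified system, giving labeling comparable to BAF under these conditions. The assay should go ahead as planned.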